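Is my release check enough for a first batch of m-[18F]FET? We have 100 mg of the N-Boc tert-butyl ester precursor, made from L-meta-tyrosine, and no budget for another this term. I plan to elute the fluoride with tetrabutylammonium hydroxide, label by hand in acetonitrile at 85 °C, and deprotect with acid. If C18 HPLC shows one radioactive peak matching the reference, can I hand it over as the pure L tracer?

You would be calling a mixture pure. C18 cannot separate enantiomers, and this labeling partly racemizes your precursor type. Expect hydroxide to cost about 20 points of enantiomeric excess (ee), which means roughly a tenth of the product is D even if you start with pure L. Base removing the alpha proton is the likely reason.

Since you are committed to the Boc tert-butyl ester, switch to tosylate, which roughly halves the loss.

1. Rinse a 46 mg carbonate QMA cartridge with 2 mL of water only. Omitting bicarbonate lowers the aqueous eluate pH, although it is uncertain whether that helps ee.
2. Trap the fluoride, then wash with 0.5 mL of anhydrous methanol.
3. Elute using 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol.
4. Evaporate for 5 minutes at 60 °C under reduced pressure and argon.
5. Add 5 mg of precursor in 0.5 mL of anhydrous acetonitrile and heat for 5 minutes at 85 °C.
6. Confirm that your chiral HPLC method resolves a racemic standard, then run both precursor and product. From the peak areas, calculate ee = 100 × (S − R)/(S + R), where S is the L form.
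7. If the esters coelute, hydrolyze the labeled product in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column. Treat a standard of known ee alongside it to reveal any change caused by hydrolysis.

A low starting value means your precursor synthesis needs fixing. With good starting material, still expect to lose around 10 points.

When you can buy again, the best bet is an N-trityl tert-butyl ester. That type gives essentially one enantiomer of [18F]FET even with hydroxide, though differences in ring substitution, source and procedure may contribute. For this term, use tosylate and hand over each batch with its measured ee.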